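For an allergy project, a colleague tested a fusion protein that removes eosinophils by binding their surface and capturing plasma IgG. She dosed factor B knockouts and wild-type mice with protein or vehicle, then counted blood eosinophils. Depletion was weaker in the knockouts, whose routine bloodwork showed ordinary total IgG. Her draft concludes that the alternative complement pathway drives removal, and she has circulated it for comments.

**Review:** So far, the data establish only that depletion is lower in this strain. The active treatment includes each animal's own antibodies, which may have developed differently without factor B. The bloodwork cannot exclude this, because the same quantity of IgG can support strong or negligible depletion depending on subclass. Such a difference could account for the entire finding.

The essential revision is to supply both genotypes with a common batch of polyclonal IgG before the fusion protein. Take baseline serum for subclasses, pilot the supplement dose, and supplement the vehicle animals too. Avoid monoclonal substitutes, which can make the challenge lethal. Retain unsupplemented groups if numbers allow, and verify that IgG itself spares eosinophils.

Once depletion has levelled off, calculate 1 − (treated count / mean vehicle count) for each genotype and IgG condition, and give a confidence interval for the genotype difference.

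Should the difference remain, her proposal gains support, and acute pathway inhibition in wild-types would test it further. Should it vanish, factor B is unnecessary when suitable IgG is available, although it might still contribute modestly.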